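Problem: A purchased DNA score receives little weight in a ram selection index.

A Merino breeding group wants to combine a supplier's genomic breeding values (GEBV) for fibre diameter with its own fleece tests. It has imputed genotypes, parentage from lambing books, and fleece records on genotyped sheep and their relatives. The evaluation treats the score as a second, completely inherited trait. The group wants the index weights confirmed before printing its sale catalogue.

Likely cause: The weights depend on the score's genetic correlation with fibre diameter. Imputation and parentage errors add noise that a zero residual forces into genetic variance. At a GEBV heritability of 0.5, theory predicts a correlation about 30% too low. Ignoring positive residual covariance can push it upward instead.

Remedy: Exclude training animals' records, keeping ungenotyped relatives and at least three pedigree generations. Fit the score alone as mean + animal + residual, and audit parentage, samples and imputation if heritability is clearly below one.

Next, run bivariate pedigree REML with fixed effects for fibre diameter and an unstructured genetic matrix. **Estimate both residual variances and their covariance.** Start the score's residual at 5% or more of its variance, requiring only positive definiteness. Divide the genetic covariance by the product of the genetic standard deviations to obtain accuracy, and report it with GEBV heritability and standard errors.

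Rebuild the index from these genetic and residual matrices, and compare rankings to see whether the constraint mattered. Restore it only if the score's residual converges to zero.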